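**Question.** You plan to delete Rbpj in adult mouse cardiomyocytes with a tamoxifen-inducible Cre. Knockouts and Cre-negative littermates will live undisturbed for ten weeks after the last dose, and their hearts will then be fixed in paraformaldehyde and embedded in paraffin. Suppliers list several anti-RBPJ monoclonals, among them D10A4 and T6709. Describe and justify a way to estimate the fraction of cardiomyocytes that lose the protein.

**Model answer.** Protein lingering after gene deletion is the obvious concern, but ten weeks should allow ample turnover.

More important is that the estimate comes from counting negatives. A probe recognises a local feature, and molecules that lack or conceal it are tallied with those that are truly missing. In zebrafish egg sugar chains, for example, terminal galactose is scored by whether an enzyme removes it. Galactose attached to another galactose resists the usual enzyme and goes unrecorded, even while ordinary controls work.

Undisturbed adult hearts have little Notch activity, so their RBPJ could similarly escape an antibody that favours the activated state. Controls would resemble knockouts, and counting blank nuclei would exaggerate deletion.

T6709 appears to be such an antibody, since it can leave resting myocardium nearly unstained although RBPJ is present. I would use a total-RBPJ antibody, Cell Signaling's rabbit D10A4. As laboratories have had differing results, I would first compare both clones on control sections.

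After pH 9 heat retrieval and blocking in 5% BSA, I would apply D10A4 at 1:300 overnight at 4°C, identifying cardiomyocyte nuclei with mouse anti-α-actinin, wheat germ agglutinin and DAPI. Control cardiomyocytes should be positive, as should non-myocytes in the knockouts. If so, I would calculate loss as 1 − (positive fraction in knockouts ÷ positive fraction in controls).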